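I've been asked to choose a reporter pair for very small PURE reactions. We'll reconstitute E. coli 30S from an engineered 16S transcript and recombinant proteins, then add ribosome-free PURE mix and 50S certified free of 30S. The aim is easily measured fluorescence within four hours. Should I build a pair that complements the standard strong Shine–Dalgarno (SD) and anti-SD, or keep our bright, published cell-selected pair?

A supposedly private signal always makes me ask who else could produce it, because a vigorous bystander can outshine a weak target. In assembly assays the bystander is native 30S. Its leak on published SDs differs among labs, from undetectable to about 10% of normal, so anyone with native subunits present should measure it. Complementing the pair can then suppress it to background.

All of that requires wild-type small subunits in the tube. My mix has no ribosomes, the 50S brings no 30S, and recombinant proteins can't form a subunit without rRNA. Every working 30S will therefore contain the engineered transcript. Better rejection of native subunits would buy me nothing, whereas brightness helps in a small volume. I'll keep the cell-selected pair and set up the reactions.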